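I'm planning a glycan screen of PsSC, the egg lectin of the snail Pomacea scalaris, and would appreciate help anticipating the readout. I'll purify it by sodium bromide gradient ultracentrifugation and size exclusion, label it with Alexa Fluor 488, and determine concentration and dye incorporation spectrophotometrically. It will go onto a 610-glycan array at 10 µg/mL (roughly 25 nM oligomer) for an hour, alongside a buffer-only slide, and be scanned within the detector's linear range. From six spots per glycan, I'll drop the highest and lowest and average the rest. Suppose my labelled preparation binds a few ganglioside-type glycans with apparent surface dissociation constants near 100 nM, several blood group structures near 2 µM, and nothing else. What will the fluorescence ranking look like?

Your 25 nM lectin concentration lies below both dissociation constants, and that sets the contrast. A single concentration can mislead if it saturates strong targets while weak ones catch up, or if it leaves even the best targets nearly empty. You can check this by estimating occupancy as concentration divided by the sum of concentration and Kd.

For the ganglioside-type glycans, 25/(25 + 100) gives roughly 20%. For the blood group structures, 25/(25 + 2,000) gives roughly 1.2%. That is about a 16-fold difference, close to the 20-fold difference in affinity. The strong targets are far from saturation, yet sufficiently occupied to give a good signal, so your concentration will preserve the preference. Because these are apparent surface constants for the labelled preparation, they already include the effects of multivalency and dye attachment.

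With comparable spot densities and linear detection, expect the few ganglioside-type glycans to stand clearly at the top. The blood group structures will form a much weaker second tier, at roughly 6% of the leading signals after background subtraction, with the faintest possibly close to background. The remaining glycans will sit at background, similar to the buffer-only slide.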